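Yolk reappears in the ovaries of fruit flies that are still sitting in the cold. I read that young females kept in chilly, short days have little of it at three weeks, but more later, probably because their dormancy weakens. What interests me is that unchanged conditions need not maintain the state they first produce.

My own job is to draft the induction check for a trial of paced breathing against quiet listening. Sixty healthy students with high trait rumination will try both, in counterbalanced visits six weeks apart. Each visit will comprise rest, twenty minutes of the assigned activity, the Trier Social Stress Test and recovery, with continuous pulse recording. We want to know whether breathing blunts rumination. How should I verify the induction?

We are counting on the same provocation to produce the same state twice, and organisms often become less responsive with experience. Our panel is the incubator, and rumination is the arrest that may not hold. That is only a resemblance, but it warns me that visit two could leave breathing little to prevent, diluting any benefit.

For this test specifically, I should expect reliable increases over early rest to dwindle from some 40% to about 2%. Pulse, stress and negative affect can rise regardless, so none will serve as my check. Perhaps a third will finish reliably below rest, though that decline may precede the speech.

I will collect rumination ratings after matched rests at the start and end, plus one just before the stressor. I will prespecify a first-visit comparison between groups and recalculate its power. For each visit, I will count reliable increases and decreases against both baselines before writing that the induction failed or reversed.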